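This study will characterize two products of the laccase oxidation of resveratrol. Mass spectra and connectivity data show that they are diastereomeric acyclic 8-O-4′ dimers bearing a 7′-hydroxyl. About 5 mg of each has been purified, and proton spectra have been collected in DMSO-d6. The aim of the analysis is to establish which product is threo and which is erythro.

Assignment will rest on carbon shifts, because in DMSO-d6 both isomers have H-7′/H-8′ couplings near 6 Hz and ROE correlations do not discriminate between them. We will identify C-7′ and C-8′ by HSQC and HMBC and compare them under identical conditions. The product with both resonances downfield, usually by 0.5–1 ppm, will provisionally be designated threo. Both products will then be examined in acetone-d6, where the H-8′ splitting should be about 7 Hz for threo and about 1 Hz less for erythro. Any disagreement between the criteria will leave the assignment tentative.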